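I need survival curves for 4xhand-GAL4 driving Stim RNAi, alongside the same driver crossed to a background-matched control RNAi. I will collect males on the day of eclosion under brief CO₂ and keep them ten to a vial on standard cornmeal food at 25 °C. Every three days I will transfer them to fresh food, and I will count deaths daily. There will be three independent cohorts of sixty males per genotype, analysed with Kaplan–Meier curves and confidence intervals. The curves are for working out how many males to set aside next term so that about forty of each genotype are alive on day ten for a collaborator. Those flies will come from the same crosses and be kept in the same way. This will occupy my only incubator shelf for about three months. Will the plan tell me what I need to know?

The number I need is the fraction of newly eclosed males still alive on day ten. Knocking down Stim in the heart could well kill some animals as larvae or pupae, and an adult curve would never show those deaths. That would matter if I were describing the total effect of the knockdown. Next term, however, I will also be setting aside males that have already eclosed, so the curve starts exactly where my calculation does. Poor emergence would only mean setting up more crosses, and I will notice it while collecting.

Could handling distort the estimate? Carbon dioxide may be harder on flies with weak hearts, and frail males may stick in the food. The collaborator's flies will face the same anaesthesia, density and transfers, so those deaths belong in the forecast. Likewise, I do not need to establish whether deaths come from Stim loss or an off-target effect, because the crosses will be the same. Daily counts will catch even a sharp early decline.

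Precision looks adequate. With 180 males per genotype, the 95% interval is at widest about seven percentage points either way, or somewhat more if flies sharing a vial tend to die together. Three cohorts will give me a rough sense of variation between batches. If survival were 50%, eighty males would yield forty on average, and about a hundred would give a reasonable cushion. Very low survival would make the required number less certain, but that would itself be useful warning.

The remaining cost is the shelf. Following controls until they die takes months, and no death after day ten changes the Kaplan–Meier estimate for that day. Since the curves have no other purpose, I can release the space once each cohort passes it.

I am confident the plan will tell me what I need. I will keep the crosses, handling and numbers as designed, stop each cohort after day ten, and size next term's collection from the lower confidence limit for each genotype.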